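# Timing skin collection for 3-nitrotyrosine blots after tempol

In imiquimod-inflamed mouse skin, tempol lowers the 3-nitrotyrosine blot signal within 30 minutes of injection, but the signal returns to diseased levels by 24 hours. Collecting a day after the last dose can therefore miss the whole effect, even though daily treatment reduces macrophage influx and discomfort behaviors.

This applies to young male C57BL/6J mice given 75 mg of 5% imiquimod cream on 4 cm² of dorsal skin daily for four days, with tempol at 200 mg/kg intraperitoneally 30 minutes before each application. The pattern is not established for other dosing regimens, antioxidants or tissues. Ordinary endpoint collection does work for detecting the rise with disease, and its reduction by sensory denervation or macrophage depletion.

For tempol, collect skin about 30 minutes after a dose. Give diseased controls saline on the same schedule and match the time since cream application. Stagger injections to keep the interval equal, and snap-freeze the skin immediately. If persistence matters, add tempol and saline groups at 24 hours.

One workable method is to homogenize in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS with protease and phosphatase inhibitors. Load 50 µg, transfer to PVDF and block in 5% skimmed milk. Probe with mouse anti-3-nitrotyrosine (clone 39B6, 1:500) overnight at 4°C, then anti-mouse IgG (1:2000), and detect by chemiluminescence. Divide whole-lane intensity by GAPDH intensity. Do not assume protein carbonyls can substitute, since they can rise with disease without detectably responding to tempol.

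The early dip may reflect less peroxynitrite-driven nitration, but this has not been shown, and the cause of the rebound is unknown. Another untested possibility is altered skin blood content, because the secondary antibody also detects the mouse's own IgG.

To check, blot healthy skin beside both 30-minute groups, with a duplicate lacking primary antibody. If differences persist without primary, switch to a non-mouse antibody. If disease gives no rise, fix the assay or model. If tempol lowers specific signal, keep this timing. If it does not, try other intervals or another assay before calling tempol inactive.

If you cannot run the check, collect at 30 minutes with matched saline controls, and report any fall as reduced blot signal at that interval rather than proof of antioxidant action.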